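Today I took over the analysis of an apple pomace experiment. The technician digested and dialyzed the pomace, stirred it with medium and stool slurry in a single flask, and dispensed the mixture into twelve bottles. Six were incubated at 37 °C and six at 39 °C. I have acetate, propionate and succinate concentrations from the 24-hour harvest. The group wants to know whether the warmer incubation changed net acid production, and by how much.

My first question is whether these groups could have started at different concentrations. That is a real concern when different foods are compared with a water control, because each digest can retain its own acids through dialysis. A gap at harvest may then have been there from the beginning.

These twelve bottles, however, were all filled from one stirred flask. Whatever the pomace contributed, both temperature groups received it equally. The difference in net change is [C(39 °C) − C(0)] − [C(37 °C) − C(0)], and the shared starting value drops out. The harvest data are enough to answer the question.

I will do the ordinary comparison. For each acid, I will subtract the mean at 37 °C from the mean at 39 °C and give a confidence interval based on the six bottles per group. A positive value will mean that net production was higher in the warmer bottles. I will describe it as the difference between temperatures over 24 hours for this pomace and inoculum, and I can start on it now.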